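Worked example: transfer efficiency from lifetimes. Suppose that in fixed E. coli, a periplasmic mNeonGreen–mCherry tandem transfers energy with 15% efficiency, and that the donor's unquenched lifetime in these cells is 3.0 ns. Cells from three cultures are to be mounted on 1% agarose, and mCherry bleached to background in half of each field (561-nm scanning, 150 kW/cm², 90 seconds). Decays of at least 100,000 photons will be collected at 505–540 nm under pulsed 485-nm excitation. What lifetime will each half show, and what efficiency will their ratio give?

Transfer adds a decay route, shortening the donor lifetime to 3.0 × (1 − 0.15) = 2.55 ns. Recovery to 3.0 ns requires that bleaching remove the acceptor without altering the surviving donors.

Direct damage to the donor is the first concern. At 561 nm, 150 kW/cm² supplies roughly 4 × 10²³ photons per cm² per second, exciting mCherry tens of millions of times per second while the spot is on it. Scanning gives each molecule perhaps ten milliseconds of total exposure, depending on field size, or several hundred thousand excitations. mNeonGreen peaks near 506 nm and absorbs orders of magnitude less at 561 nm. Any donors that do bleach mostly stop contributing photons, which lowers brightness without changing the survivors' lifetime. Heat dissipates far faster than acquisition begins.

Bleached mCherry could also leave products that still absorb donor energy or emit green light. To halve the apparent efficiency, residual absorbers would need to preserve about half the original quenching, or a short-lived green product would need to supply a sizeable share of the photons. Neither is likely after prolonged bleaching beside such a bright donor. Fixation prevents fresh acceptor from being synthesised.

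With 100,000 photons, the ideal counting uncertainty is roughly 0.01 ns, far below the 0.45 ns difference. The unbleached half should show about 2.55 ns and the bleached half about 3.0 ns, giving E = 1 − 2.55/3.0 = 15%. If the decay is multiexponential, amplitude-weighted mean lifetimes belong in this ratio.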